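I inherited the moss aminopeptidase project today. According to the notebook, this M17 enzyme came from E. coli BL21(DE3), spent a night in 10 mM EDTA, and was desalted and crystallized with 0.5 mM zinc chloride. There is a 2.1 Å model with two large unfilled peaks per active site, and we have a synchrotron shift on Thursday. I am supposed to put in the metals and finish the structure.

My first impulse is to type ZN twice, but the notebook only tells me what went into the drop. The protein met the host's manganese first, and that can remain at both positions through EDTA and a zinc excess. I don't know how likely that is. Refinement won't warn me, since a slightly raised B-factor would cover the mistake, and either metal would produce an anomalous peak near 1 Å.

So Thursday has to settle it. I'll rinse a crystal in zinc-free liquor and check its fluorescence at 5.90 keV for manganese and 8.64 keV for zinc. Leftover liquor could still contribute zinc, so I need evidence from the sites themselves. I'll straddle the zinc edge on that crystal at 0.98 and 1.305 Å, leave Friedel pairs unmerged, and compare anomalous maps with matching phases and resolution, using sulfurs as my yardstick.

If a peak loses about four fifths of its height at 1.305 Å, I'll build zinc. If it gains about 60 percent and manganese is the spectrum's only other candidate, I'll build manganese, with Mn–O distances near 2.15–2.2 Å.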